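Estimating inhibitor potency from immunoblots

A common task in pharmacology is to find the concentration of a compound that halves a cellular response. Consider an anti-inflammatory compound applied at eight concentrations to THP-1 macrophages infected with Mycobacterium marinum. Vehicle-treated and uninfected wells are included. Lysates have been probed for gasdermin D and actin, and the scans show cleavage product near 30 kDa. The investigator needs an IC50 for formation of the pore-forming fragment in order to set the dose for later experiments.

The curve is meaningful only if the right band is measured. Mycobacterial infection of THP-1 cells can yield two gasdermin D species at 30–32 kDa, just one of which migrates with the canonical fragment. Neither a size ladder nor agreement between antibodies identifies it. Pooling them inflates the signal by a factor of 1 + (other band/matching band). If the compound spares the other species, the pooled curve levels off early and may never fall to half, even when the canonical fragment has disappeared.

1. Generate a standard by treating differentiated THP-1 cells with LPS (100 ng/mL, four hours) followed by nigericin (20 µM, 30 minutes).
2. Rerun the dose series alongside it on a 12% Bis-Tris gel at 20 µg protein per lane, using a long run and a short exposure.
3. Quantify only the band that co-migrates with the standard.
4. Calculate 100 × (band/actin with compound)/(band/actin with vehicle), and fit this against log concentration.

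The doublet is not widely documented, so verify its presence and alignment directly. The resulting IC50 describes cleavage, and protection from death requires its own assay.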